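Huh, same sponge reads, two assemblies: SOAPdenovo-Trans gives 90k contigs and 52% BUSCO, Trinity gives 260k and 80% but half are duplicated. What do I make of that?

That's a common difference between these assemblers, and I'd go with Trinity. It reports isoforms and alleles separately, which BUSCO counts as duplicates, whereas SOAPdenovo-Trans gives fewer variants and tends to fragment transcripts in heterozygous animals. Redundancy is much easier to fix than missing sequence, and 80% is respectable for a sponge, since some metazoan BUSCOs are absent or too divergent to detect.

To find out what the duplicates are, keep the longest isoform per Trinity gene using the bundled get_longest_isoform_seq_per_trinity_gene.pl script, then rerun BUSCO. There are three likely explanations, in this order:

1. They are isoforms. Duplication will fall sharply while completeness drops only a little, and nothing needs fixing.
2. They are alleles assigned to separate genes, especially if you pooled individuals. The remaining copies will be nearly identical, and CD-HIT-EST at 95% identity should collapse many of them. Use 98% if close paralogues matter.
3. They come from other organisms living in the sponge. These copies will be much more divergent and match other groups. Screen with DIAMOND against nr and remove clear contaminants, but keep contigs without hits, since many sponge genes have none. Do this screen regardless, because contaminants can also inflate completeness.

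Map the reads back too, hoping for about 80% or more, and use the same BUSCO version and lineage for every comparison.

What you keep depends on the job. For differential expression, quantify against all the decontaminated Trinity transcripts with Salmon and sum to genes with tximport. For phylogenomics or annotation, run TransDecoder and keep the longest protein per gene. Avoid hard filtering on expression just to shrink that 260k, since you'll lose real, weakly expressed genes.

If you need better completeness, add an rnaSPAdes assembly and merge all three with EvidentialGene. It's worth comparing the BUSCO full tables first, because if SOAPdenovo-Trans finds almost nothing that Trinity missed, you can leave it out. Its 52% may partly reflect settings, since it can suffer much more from light trimming than Trinity does. To check, run Rcorrector and Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), then reassemble at k 21 or with several k values and see whether the gap closes.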